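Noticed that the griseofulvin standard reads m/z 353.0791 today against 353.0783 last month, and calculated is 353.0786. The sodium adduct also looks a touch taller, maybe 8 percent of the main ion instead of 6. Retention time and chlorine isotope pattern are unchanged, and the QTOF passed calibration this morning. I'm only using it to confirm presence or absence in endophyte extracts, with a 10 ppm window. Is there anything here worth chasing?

No, that's all normal. Today's reading is 1.4 ppm above the calculated mass and last month's was 0.8 ppm below, which is ordinary QTOF scatter and comfortably inside your 10 ppm window. Sodium adducts vary with traces of salt from glassware, solvents and samples, so a move from 6 to 8 percent won't affect a presence or absence call.

Carry on with the extracts, calling griseofulvin present when the mass, retention time and chlorine pattern match the standard. A blank injected after the standard will keep carryover from giving you a false positive, and a dilute standard in each batch will show that your negatives were run with adequate sensitivity.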